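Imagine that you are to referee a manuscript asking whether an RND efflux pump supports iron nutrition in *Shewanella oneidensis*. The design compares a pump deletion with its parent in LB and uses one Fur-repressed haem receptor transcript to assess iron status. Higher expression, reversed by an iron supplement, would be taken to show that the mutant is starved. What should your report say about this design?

One transcript cannot establish starvation. In *Vibrio cholerae* lacking six RND pumps, the stress regulator CpxR raises *hutA* in rich medium while other Fur targets remain essentially unchanged. Iron also switches Cpx off there, making reversal ambiguous. A single-pump *Shewanella* mutant need not follow suit, but the authors must check. Request several Fur targets, *cpxP* and a chelator control, with any elevated target measured in parent, mutant and a *cpxR* deletion of each. A coordinated rise supports investigating iron limitation, whereas an isolated rise requiring *cpxR* indicates Cpx-dependent expression. Recommend revision to include these comparisons.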